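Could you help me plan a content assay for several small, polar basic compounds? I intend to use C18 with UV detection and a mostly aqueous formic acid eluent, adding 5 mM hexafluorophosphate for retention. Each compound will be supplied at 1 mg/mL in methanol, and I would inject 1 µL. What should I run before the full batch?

First overlay repeated 1 µL injections of each methanolic solution, comparing shapes and areas. Then repeat with equal loads in mobile phase. Small volume is no protection: nicotine injected your way gives distorted, inconsistent peaks, although that is not established for other bases.

If both sets are well shaped and repeatable, continue. If only the mobile-phase set is, change to that diluent. If neither is, or methanol fails but must stay, try 20 mM salt or 0.5 µL, each of which works for nicotine. Recheck, and run the batch under conditions that pass.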